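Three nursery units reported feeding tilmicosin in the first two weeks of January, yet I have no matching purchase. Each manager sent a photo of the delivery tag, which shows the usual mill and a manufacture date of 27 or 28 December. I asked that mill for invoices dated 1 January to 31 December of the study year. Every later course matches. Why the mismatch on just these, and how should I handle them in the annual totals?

That feed was almost certainly invoiced in late December, just before your requested window. Ask the mill for the previous December's invoices and delivery records, and match them to the tags by lot number, tonnage and inclusion rate.

If your totals measure use, include the tilmicosin fed from 1 January onward, subtracting any fed in December. If they strictly measure purchases, it belongs to the previous year, and a note explains the mismatch. Should the invoices be unavailable, multiply the tag concentration by estimated January feed consumption and flag the result as an estimate.

Apply the same rule at the other end of the year, across all units. Feed bought in the final December but eaten the following January must come out of a use total.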